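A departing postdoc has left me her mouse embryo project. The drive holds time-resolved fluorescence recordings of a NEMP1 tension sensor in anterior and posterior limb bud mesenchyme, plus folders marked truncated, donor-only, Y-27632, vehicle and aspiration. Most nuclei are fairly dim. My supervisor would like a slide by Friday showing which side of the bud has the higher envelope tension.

The slide should compare the full-length sensor on the two sides, with one pair of values per embryo. Plotting sensor minus truncated is tempting, since removing an anchor ordinarily raises FRET. But this sensor and nesprin-2G are the two whose controls can have the longer lifetime in mouse embryos. Support for that is limited, so I'll see how her means fall. A negative difference wouldn't prove the sensor broken.

The perturbations matter most. Y-27632 inhibits Rho-kinase and ought to bring the sensor below vehicle. For aspiration, I'll test variance as well as mean. Donor-only ought to top everything. The truncated protein must sit at the envelope and hold steady from anterior to posterior, and it earns baseline status only if the sensor starts above it and relaxes towards it.

Before any of that, I must refit. Dim nuclei won't support two free lifetimes, so each field will supply a fixed fast lifetime, presumably autofluorescence. I'll fit both amplitudes and the slow lifetime per nucleus, and plot that lifetime without blending the two.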